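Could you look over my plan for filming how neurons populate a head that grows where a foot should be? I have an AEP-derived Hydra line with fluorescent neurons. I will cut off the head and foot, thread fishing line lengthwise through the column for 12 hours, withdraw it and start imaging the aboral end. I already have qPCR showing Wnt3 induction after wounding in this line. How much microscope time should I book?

Test your AEP parental stock beside Basel before booking anything. Remove heads and feet, impale transversely for 12 hours, and count ectopic tentacles four days after injury. Basel and 105 form ectopic heads, but AEP does not. All three induce Wnt genes, so your qPCR cannot predict success.

For aboral heads, also cut off the oral half after threading, because the regenerating oral end otherwise suppresses them. AEP will probably fail here too, although that is extrapolated from transverse wounds. If only Basel responds, stain its neurons at successive times instead.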